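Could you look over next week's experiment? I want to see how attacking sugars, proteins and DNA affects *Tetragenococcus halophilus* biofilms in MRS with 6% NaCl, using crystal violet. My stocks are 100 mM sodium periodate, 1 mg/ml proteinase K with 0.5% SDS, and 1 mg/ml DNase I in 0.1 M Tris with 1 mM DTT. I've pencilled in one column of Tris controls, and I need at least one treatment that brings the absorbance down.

DNase I is the one that will bring it down. Expect your periodate and protease stocks to push it above the Tris value.

1. Grow static cultures in 96-well plates at 30°C for 48 hours.
2. Expand that control column into one set per reagent, each receiving everything in the stock except the active ingredient. Otherwise you cannot tell an enzyme's effect from that of SDS or DTT.
3. Pipette 10 µl of stock or corresponding buffer straight into each well and leave for 24 hours.
4. Wash, stain, read and correct for the blank.
5. Compare proteinase K with its SDS buffer on the same plate. A higher value with enzyme means that the protease itself adds to the staining.

Don't take darker wells as proof of growth, or of a matrix lacking sugar or protein. The assay responds to dye binding as well as to attached mass. Also, the untreated film is still growing quickly, so paler wells could reflect slower buildup or removal. Go with DNase I and call its effect reduced staining.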